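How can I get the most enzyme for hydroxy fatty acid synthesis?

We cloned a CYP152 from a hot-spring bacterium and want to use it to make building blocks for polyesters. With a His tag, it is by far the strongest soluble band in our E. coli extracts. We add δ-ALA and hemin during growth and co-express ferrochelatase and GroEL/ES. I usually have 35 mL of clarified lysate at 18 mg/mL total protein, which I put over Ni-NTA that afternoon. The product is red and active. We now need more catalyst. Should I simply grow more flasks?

Stir hemin into your clarified lysate and wait 16 hours before running the column. Use 0.02 mg for every milligram of total protein. You have 35 × 18 = 630 mg of protein, so add 12.6 mg.

A red, active CYP152 preparation can still be half apoprotein, even with your culture additives, and more flasks would just make more of that mixture. Supplying heme after lysis can lift occupancy to roughly 75%, for around one and a half times the holoenzyme from the same cells.

I would use hemin freshly dissolved in a little dilute NaOH, add it gradually, check the pH, and keep the tube gently mixing in foil at 4 °C. Spin it the next day, then purify and desalt, which removes the excess. One round is enough.

This has little testing across homologs, so split your first batch, scaling the dose, and leave part untreated. Compare total activity and molar heme per enzyme, using pyridine hemochromagen and Bradford. Hemin can also stick nonspecifically, so check turnover per heme and whether fatty acid shifts the Soret band toward 390 nm. If the untreated enzyme is already nearly full, skip the incubation and grow more cells.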